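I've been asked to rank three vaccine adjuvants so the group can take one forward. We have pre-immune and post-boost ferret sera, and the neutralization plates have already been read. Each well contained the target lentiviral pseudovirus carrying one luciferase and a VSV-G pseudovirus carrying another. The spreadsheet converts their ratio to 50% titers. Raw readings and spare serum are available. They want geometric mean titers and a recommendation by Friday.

Before averaging anything, I need to look at the denominator. These titers assume serum leaves VSV-G alone, but ferret serum can inhibit it nonspecifically, even after heating and receptor-destroying enzyme. Apparent target infectivity is true infectivity divided by the standard's surviving fraction. If half the standard were lost, a true 30% would read as 60%. Titers would come out low, and differences in inhibition between animals could reorder the adjuvants.

First, I'll separate the channels and calculate, for each virus, 100 × (signal with serum − background) / (signal without serum − background). If VSV-G stays near 100% for these sera, within the scatter of no-serum replicates and without a dose trend, the existing titers can stand.

Second, if it sags, I'll pilot RdPro, the modified RD114 envelope that would have been my starting choice for ferrets. I'll run it beside VSV-G with several pre-immune and post-boost sera, keeping our cells, backbone and serum treatment, and covering every dilution, especially the most concentrated. Support for RdPro is limited, and I don't know how large or common the VSV-G effect is, so RdPro must pass the same flatness test before I set acceptance criteria.

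Third, I'll interpret the pattern. If only VSV-G falls and pre-immune sera spare the target, the trouble is probably confined to that envelope. If both controls fall, I'll look for cytotoxicity or general inhibition. If pre-immune sera inhibit the target, I'll investigate residual inhibitors or prior exposure.

Fourth, I'll replace any affected titers by rerunning with the validated standard. If I can't get RdPro, I'll drop the ratio, refit the target channel against its own no-serum wells, and judge specificity from each animal's pre-immune bleed.

Only then will I calculate geometric means and compare adjuvants. My recommendation will note that a new serum source or treatment needs another check.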